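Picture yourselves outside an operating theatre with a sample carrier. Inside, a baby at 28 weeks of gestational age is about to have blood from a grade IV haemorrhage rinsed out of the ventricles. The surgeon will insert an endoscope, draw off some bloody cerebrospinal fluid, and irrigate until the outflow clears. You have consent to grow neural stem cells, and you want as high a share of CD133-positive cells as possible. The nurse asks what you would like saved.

Ask for the first syringe, drawn before irrigation, and give it a flask of its own. That answer matters more than anything else I will say today.

Many of you would take the bags, reasoning that litres of flushing must dislodge fresh stem cells. They do contain some. But after three passages, expect only about one cell in four to carry CD133, compared with about two in three from the initial fluid. Notice that this is after expansion in stem cell medium, so you cannot count on the medium to rescue your choice. Mixing the two would probably just lower your purity. Cells from the torn germinal zone may gather in the standing fluid, but that remains a hypothesis.

So, before any Ringer's solution runs, the surgeon attaches a 50 mL syringe to the outflow channel and draws with minimal suction. Cap it, mark it as the first draw, and go straight to the laboratory, since transport conditions have not been worked out. Centrifuge for 10 minutes at 370 × g. Resuspend the whole red pellet in DMEM/F12 containing N2, B27, nonessential amino acids and antibiotics, with heparin at 2 µg/mL, EGF and FGF2 at 20 ng/mL each, and LIF at 10 ng/mL.

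Plate on poly-L-ornithine/laminin or Matrigel, trying a few densities. Replace the medium after one to two days, when little clusters should appear amid the blood. From then on, passage at 12,000 cells/cm² and expect doubling roughly every four days.

At passage 3, look for a CD133-positive majority, absent CD45, widespread SOX2, nestin and NKX2.1, and scant PAX6. Some CD34 is acceptable. For greater purity, use CD133 magnetic beads on the expanded cells.

Donors differ greatly, and this advice rests on limited experience with preterm infants. Test it by growing both fractions from your own donors side by side.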